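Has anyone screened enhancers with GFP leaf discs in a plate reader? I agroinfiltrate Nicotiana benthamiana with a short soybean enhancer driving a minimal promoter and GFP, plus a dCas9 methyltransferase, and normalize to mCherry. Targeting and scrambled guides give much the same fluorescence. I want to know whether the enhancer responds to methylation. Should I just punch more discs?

More discs won't help if the plant has already methylated your enhancer, which is possible whatever the readout. Try taking methylation off with dCas9-TET1. Use a middle guide and end guides in separate patches, and compare each targeting/scrambled ratio with its dead-TET1 counterpart on the same leaf. A lower ratio means methylation helps the enhancer, and a higher one means it inhibits it. This explanation rests on little evidence, so verify the starting state and the edit by bisulfite sequencing. If there is no room for more methylation, try adding it in Saccharomyces cerevisiae instead.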